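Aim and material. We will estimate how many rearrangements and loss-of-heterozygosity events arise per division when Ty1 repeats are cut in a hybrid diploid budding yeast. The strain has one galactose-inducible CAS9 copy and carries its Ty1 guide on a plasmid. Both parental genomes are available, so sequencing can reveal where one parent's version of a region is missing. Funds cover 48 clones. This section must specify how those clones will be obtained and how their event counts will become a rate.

The customary design would sequence colonies from galactose plates and divide their events by the generations grown, but the effective exposure of those colonies is unknown. In this system, days of induction kill nearly all cells, and most survivors have lost CAS9. They average about three alterations, much as after a few hours.

We will therefore proceed as follows.

1. Split one culture, give one portion 2 hours in liquid 2% galactose, and plate both portions on glucose. Most pulsed cells survive.
2. Pick 32 pulsed and 16 uninduced clones, isolate derivatives without the guide plasmid, and sequence them.
3. Calculate the rate as (pulsed events ÷ 32) − (uninduced events ÷ 16), assuming that induced events arose in one division.

A reviewer asks, "Can you be sure that two hours will give you the true rate?"

No. The pulse gives good survival and altered clones in this yeast, but any Cas9 lingering on glucose could cut in later divisions and inflate the figure. We will use the pulse and report an approximate rate with its one-division assumption stated.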